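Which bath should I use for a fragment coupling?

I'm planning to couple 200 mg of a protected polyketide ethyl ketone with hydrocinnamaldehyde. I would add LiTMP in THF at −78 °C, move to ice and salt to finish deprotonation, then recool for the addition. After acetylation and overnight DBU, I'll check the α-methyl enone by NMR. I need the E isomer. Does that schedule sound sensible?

Skip the ice and salt. Taking this kind of enolate past −30 °C gives you something like one Z molecule for every three E, despite the overnight DBU. Limit the rise to −50 °C and E selectivity is excellent. That ratio is only a ballpark, as there are few examples. Your recooling step isn't a proven fix, and neither is more DBU.

Use 2 equivalents of LiTMP, added dropwise, and stir for half an hour at −78 °C. Follow with 20 minutes at −50 °C, measured inside the flask, then cool to −78 °C again for 1.5 equivalents of aldehyde.

Before spending the 200 mg, try a little each way, changing only the warming step, and get crude NMR ratios on the final enones. Clean E from both means your substrate tolerates either bath. Matching mixtures mean you should look into the substrate and elimination, without excluding that −50 °C is too warm. If ice and salt gives more Z, stick with the cold schedule every time.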